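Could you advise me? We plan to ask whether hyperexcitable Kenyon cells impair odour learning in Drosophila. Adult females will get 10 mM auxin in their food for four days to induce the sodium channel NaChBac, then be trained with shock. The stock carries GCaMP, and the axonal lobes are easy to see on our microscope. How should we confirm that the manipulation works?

Before choosing a readout, ask whether it can be produced in more than one way. If it can, one route may fail while another keeps the signal up. The protein Alix, for instance, grips a partner at two sites, and a mutant fragment that has lost one grip still passes a binding test on the strength of the other.

Your convenient lobes invite that mistake. Spikes admit calcium, but NaChBac's slow depolarisations probably do too, helped by local compensation. You would credit the calcium to firing and overestimate excitability.

In these cells, four days of NaChBac leaves axonal and dendritic calcium responses normal while spiking is nearly abolished. So make somatic whole-cell recordings in vivo on day four, from about ten cells per group, with auxin-fed controls lacking the channel. Hold near −60 mV, give one-second steps from −40 to +100 pA, and count only fast, narrow spikes. Fewer spikes at the same current would rule out your hyperexcitability interpretation. If you cannot patch, image odour responses in the cell bodies, averaging over all of them, including non-responders.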